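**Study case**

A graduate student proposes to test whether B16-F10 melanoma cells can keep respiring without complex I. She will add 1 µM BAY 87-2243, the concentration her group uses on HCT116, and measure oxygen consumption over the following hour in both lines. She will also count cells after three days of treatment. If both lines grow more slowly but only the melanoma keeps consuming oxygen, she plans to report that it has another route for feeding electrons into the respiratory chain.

A hasty report would mistake an incompletely inhibited enzyme for an alternative pathway.

**Question 1. Why wouldn't similar growth inhibition show that both lines were fully blocked?**

Growth does not reveal the difference in acute sensitivity. At 1 µM, this drug slows both lines about equally over three days, yet B16-F10 needs around twenty times more to stop respiring acutely. Whether that respiratory gap lasts three days is unknown. Nor can she apply one correction to every inhibitor, because the gap for EVP 4593 is only about twofold. Continued respiration at the borrowed dose is expected without any alternative route.

**Question 2. How should she find the right concentration?**

She should run a series above and below 1 µM for HCT116 and 20 µM for B16-F10. These are starting estimates drawn from few replicates. Every well should contain the same amount of DMSO, no more than 0.1%.

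After measuring basal oxygen consumption, she adds the inhibitor, then oligomycin, then FCCP at a concentration titrated separately, and lastly rotenone with antimycin A. Maximal respiration is the FCCP rate minus the final rate. For each line, she takes the lowest dose that abolishes it. This is the decisive step, since loss of basal respiration alone can conceal remaining capacity.

**Question 3. If the melanoma needs 20 µM, is that too high to be specific?**

The number cannot tell her. That concentration of BAY 87-2243 spares B16-F10 complex I knockouts, while the same concentration of EVP 4593 slows them. She should grow parental cells and isogenic knockouts, such as NDUFS3 knockouts, with drug or vehicle for 72 hours in high-glucose medium supplemented with pyruvate and uridine. Only the parental cells should slow, although side effects that leave growth unchanged will go unseen. In permeabilized cells, she should then confirm a sharp fall in ATP synthesis from pyruvate/malate, with synthesis from succinate preserved.

She should adopt the dose that passes, change dose or drug if knockouts slow, and claim no bypass from the 1 µM data.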